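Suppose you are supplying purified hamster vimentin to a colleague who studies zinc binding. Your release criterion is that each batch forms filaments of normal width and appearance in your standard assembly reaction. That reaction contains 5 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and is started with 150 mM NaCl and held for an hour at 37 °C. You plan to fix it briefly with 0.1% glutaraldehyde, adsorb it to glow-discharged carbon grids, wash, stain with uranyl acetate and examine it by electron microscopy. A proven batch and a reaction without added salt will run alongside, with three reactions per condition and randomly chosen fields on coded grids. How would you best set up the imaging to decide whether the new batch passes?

At about 54 kDa, 5 µM vimentin is roughly 0.27 mg/mL, a comfortable concentration for both assembly and negative staining. Salt drives tetramers into short, full-width units within seconds, and these join end to end and compact over the following minutes. After an hour at 37 °C, I expect a good batch to show long, smooth filaments around 10 to 12 nm wide, easily distinguished from stubs or aggregates.

Could the fixation fail? Glutaraldehyde at 0.1% is about 10 mM, against 0.1 mM DTT and a similar concentration of protein lysines. PIPES has no primary amine to consume it, so there is plenty to do the job. The fixative might instead create aggregates, but brief cross-linking will hardly build long, regular filaments from incompetent protein. The reaction without salt will show me what fixed, unassembled material looks like, and washing removes the salt that might otherwise crystallize on the grid.

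Width is the measurement most open to distortion, because filaments flatten on carbon and stain depth varies. That would trouble me if I were judging against a textbook diameter. However, the proven batch undergoes the same treatment, and three reactions per condition reveal how much the preparation itself varies. Random fields on coded grids keep me from selecting the handsomest filaments. If the proven batch also looks bad, I will know to distrust the run.

My colleague's interest in zinc gives me no reason to add it here. Divalent ions can themselves alter vimentin assembly, and my criterion concerns the standard reaction. A pass will certify that behaviour, without making any claim about metal binding.

I would therefore set up the imaging just as planned, viewing the random fields at low magnification for overall appearance and at one calibrated higher magnification for width. I will pass the batch if it matches the proven one within the variation between reactions and the samples without salt lack long filaments. I am confident this will catch the defects my criterion covers.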